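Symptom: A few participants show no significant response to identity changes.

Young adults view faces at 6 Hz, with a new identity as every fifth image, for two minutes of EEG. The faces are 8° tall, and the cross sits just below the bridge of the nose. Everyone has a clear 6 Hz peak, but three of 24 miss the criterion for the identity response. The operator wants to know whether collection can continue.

Continue with the present display. Stimulus size causes widespread misses when faces shrink toward 3°, where the identity response fades while the general visual response persists. These faces are 8° tall, already on the detection plateau that begins around 6.7°, so enlarging them is unlikely to help. About one miss in seven is ordinary for two minutes at a single fixation point.

Score the recordings as usual. Take the oddball harmonics from the group spectrum, excluding base-rate multiples, then sum the segments around them and pool occipitotemporal sites. Subtract the mean of about 20 nearby bins from the target amplitude and divide by their standard deviation, having omitted the adjacent and two most extreme bins. Accept values above 1.64.

List the three participants as undetected in this recording. Before describing any of them as a weak discriminator, retest with the cross on each eye, the nose and the mouth. A longer recording should also help resolve borderline cases.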